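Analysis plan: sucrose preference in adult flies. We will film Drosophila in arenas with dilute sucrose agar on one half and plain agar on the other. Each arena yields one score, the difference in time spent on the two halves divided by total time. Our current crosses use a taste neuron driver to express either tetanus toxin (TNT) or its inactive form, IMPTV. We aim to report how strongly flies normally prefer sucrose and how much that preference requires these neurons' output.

We will estimate normal preference from an additional group expressing neither toxin, carrying UAS-TNT and the driver's empty landing site. IMPTV can itself weaken behavior, leaving scores between those of non-expressing and silenced flies. Whether it does so here must be measured.

All three groups will run together in matched backgrounds. We will report Tukey confidence intervals for baseline minus TNT (total deficit), baseline minus IMPTV (loss without synaptobrevin cleavage), and IMPTV minus TNT (loss from silencing, assuming comparable expression). Should the baseline cross fail, we will label the IMPTV score a possible underestimate of normal preference.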